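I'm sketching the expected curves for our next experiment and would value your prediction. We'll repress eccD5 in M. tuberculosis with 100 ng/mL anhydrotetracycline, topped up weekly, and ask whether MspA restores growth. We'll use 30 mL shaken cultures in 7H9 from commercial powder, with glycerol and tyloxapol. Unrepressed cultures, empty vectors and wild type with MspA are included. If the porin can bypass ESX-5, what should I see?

Your prediction has to allow for a rescue that works by making an ailing cell less selective. A channel that improves the food supply can also deliver things that the cell is no longer fit to handle, so some of the benefit may be hidden by a new injury.

In your flasks, those things are the metals that come with the powder. MspA probably lets them into cells that can't detoxify them without full ESX-5 activity, though this hasn't been proved. I'd draw a long lag followed by partial rescue. The unrepressed porin strain may lag too, while wild type with MspA will look normal. It would be easy to declare the medium innocent and the bypass incomplete.

To see the full effect, mix the base yourself and leave out zinc as well as copper. People tend to think only of copper with MspA, but the ordinary 1 mg/L of zinc sulfate hydrate inhibits this strain on its own. Start without iron or albumin too, restoring 40 mg/L ferric ammonium citrate if growth is too thin, since iron is tolerated. Draw lower, slower control curves for the unsupplemented base, with the repressed porin strain keeping up with them and the repressed empty-vector strain still inhibited.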